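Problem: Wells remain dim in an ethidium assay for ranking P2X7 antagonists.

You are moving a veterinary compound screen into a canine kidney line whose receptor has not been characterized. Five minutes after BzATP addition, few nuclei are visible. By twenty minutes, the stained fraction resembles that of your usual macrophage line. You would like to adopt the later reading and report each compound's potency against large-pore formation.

Simply reading later could credit your compounds with blocking a pore these cells never open. The canonical pore admits cations up to roughly 900 Da, whereas ethidium is small enough to accumulate through more restricted routes. The delay is a reason to check a larger dye.

1. Plate both lines for ethidium bromide and, separately, TO-PRO-3. Give each vehicle, BzATP, or BzATP plus an established selective antagonist.
2. Record every few seconds for at least 20 minutes at 37°C with controlled pH.
3. Score cells above each dye's vehicle mean plus three standard deviations, omitting shedding cells. Compare positive fractions and onset times.

If both dyes enter and the antagonist suppresses them, a canonical pore is supported, and ethidium alone will serve for screening. If only the macrophages admit TO-PRO-3, stimulate longer or harder to check for slow entry. Should exclusion persist, describe the screen as measuring ethidium permeability, with no large pore detected under these conditions. If even the macrophages exclude TO-PRO-3, fix the assay before interpreting it.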